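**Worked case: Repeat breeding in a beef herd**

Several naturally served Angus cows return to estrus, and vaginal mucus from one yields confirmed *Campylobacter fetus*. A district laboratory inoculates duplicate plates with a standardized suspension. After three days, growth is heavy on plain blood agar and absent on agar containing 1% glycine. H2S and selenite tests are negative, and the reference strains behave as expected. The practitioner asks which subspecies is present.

Such patterns arise because glycine inhibits subsp. *venerealis* at lower concentrations than subsp. *fetus*. Interpretation becomes difficult when an isolate grows at 1%, since some *venerealis*, notably biovar intermedius, persist up to 1.1%. Naming *fetus* then requires a concentration series showing growth above that level.

This isolate, however, is already inhibited at 1%, and its plain plates show that the inoculum was viable. Higher concentrations would add nothing. The conventional reading therefore stands, supported by both negative reactions. The laboratory reports presumptive classical subsp. *venerealis* and forwards the culture for routine genetic confirmation.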